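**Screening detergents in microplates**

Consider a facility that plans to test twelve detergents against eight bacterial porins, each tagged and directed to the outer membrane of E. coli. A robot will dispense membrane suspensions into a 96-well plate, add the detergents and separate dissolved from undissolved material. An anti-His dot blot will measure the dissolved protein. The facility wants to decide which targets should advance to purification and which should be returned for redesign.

A solubility reading describes a protein together with everything that has already been done to the sample. If all the wells share one pretreatment, twelve negative readings may reflect a single earlier step.

Porin membranes are conventionally prepared by dissolving the inner membrane with sarkosyl. For Campylobacter jejuni major outer membrane protein (MOMP) expressed in E. coli, the resulting pellet resists SB3-14, LDAO and octyl-POE. The same expression system nevertheless supplies extractable protein when total membranes are used untreated, and extraction with Elugent yields folded trimers. A screen fed only sarkosyl pellets could therefore reject a useful construct. Sarkosyl might render the protein insoluble, or it might remove the folded portion and leave existing aggregates.

How widely other porins share this behaviour has yet to be established. Untreated membranes are the sensible first input, with a control to show whether the choice matters.

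1. Lyse the cells, clear the debris and collect total membranes by ultracentrifugation. Load the main screen with this material, without sarkosyl. This is the most important choice in the design.
2. Include 5% Elugent and 1% SB3-14, both of which extract recombinant MOMP directly. Use 20 mM Tris-HCl pH 8.0 with 150 mM NaCl, and mix overnight at 4 °C.
3. Spin for one hour at 100,000 × g, transferring to suitable tubes if necessary. Blot equal shares of supernatant and resuspended pellet.
4. To check the pretreatment, halve a membrane sample and expose one half to sarkosyl and the other to buffer. Pellet both, extract them identically and blot every fraction, including the sarkosyl wash.
5. Confirm the folding of promising targets after purification. Favour Elugent where TEV cleavage is planned, since the protease works in it and may be inactive in SB3-14.

Retain sarkosyl for any target that recovers well with it. Send a target back for redesign only after its untreated membranes have also failed to give useful protein.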